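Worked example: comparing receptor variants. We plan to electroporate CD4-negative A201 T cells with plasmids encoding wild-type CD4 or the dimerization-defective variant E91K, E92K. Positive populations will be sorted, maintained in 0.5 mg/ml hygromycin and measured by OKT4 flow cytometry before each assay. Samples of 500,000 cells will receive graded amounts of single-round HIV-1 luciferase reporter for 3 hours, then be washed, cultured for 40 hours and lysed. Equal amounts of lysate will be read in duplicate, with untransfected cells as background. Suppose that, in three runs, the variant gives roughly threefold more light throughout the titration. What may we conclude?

A single-round reporter cannot spread, so light above background tracks successful infection by the original inoculum. That also depends on receptor abundance, so could the wild-type cells simply have lost CD4 in culture? Explaining a threefold gap would take a substantial loss in all three runs. Flow cytometry before each assay would make that obvious, and OKT4 binds away from the substituted residues, so it measures both proteins fairly.

With comparable staining, we may conclude that E91K, E92K CD4 supports roughly threefold more single-round infection than wild type in these cells. This is consistent with dimerization limiting entry, although the experiment measures the effect of the substitutions without establishing their mechanism.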